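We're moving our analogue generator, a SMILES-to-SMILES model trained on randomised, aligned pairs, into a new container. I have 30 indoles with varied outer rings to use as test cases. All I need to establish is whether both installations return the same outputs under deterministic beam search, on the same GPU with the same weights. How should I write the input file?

Choosing how to spell a structure can steer a model like this. It tends to keep the first atoms and alter later ones, probably a legacy of training pairs with common beginnings. When the aim is to recover scaffolds in a series, you write the core first so that the edits fall elsewhere.

That bias can only mislead you if you're judging which analogues come out, and you're asking only whether two lists agree. If a spelling costs you the indole in one installation, a faithful copy will lose it identically.

Export ordinary canonical SMILES, give the same file and beam settings to both, and compare the outputs line by line.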